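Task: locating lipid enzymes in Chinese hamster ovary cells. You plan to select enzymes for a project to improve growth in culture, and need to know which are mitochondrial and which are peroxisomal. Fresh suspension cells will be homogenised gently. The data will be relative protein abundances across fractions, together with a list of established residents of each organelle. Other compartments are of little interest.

The usual choice is a density gradient, on the assumption that it separates everything best, but that can sacrifice resolution for this pair. In gently lysed human osteosarcoma cells, an 8–18% iodixanol gradient is better overall, yet parts these organelles well only in later principal components. Finely stepped differential centrifugation separates them better.

**Run a pilot.** The benefit is not established in hamster cells, and outcomes differ between laboratories. In mouse liver, pelleting and then denser iodixanol gives good separation. Homogenise in detergent-free isotonic sucrose, clear at 200 × g, and take nine pellets at ascending forces through 120,000 × g. Save the supernatant.

**Check the markers.** Blot each fraction for mitochondria, peroxisomes, endoplasmic reticulum, lysosomes and endosomes, since a peroxisome-like profile alone does not prove location. Using full proteomic profiles scaled to sum to one, divide the mean distance between marker sets by the mean distance within each. Values near one indicate poor separation.

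**Decide.** Adopt pelleting if both targets separate reproducibly from each other and the other three. Otherwise, test pelleting followed by denser iodixanol, or report the overlapping classes together.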